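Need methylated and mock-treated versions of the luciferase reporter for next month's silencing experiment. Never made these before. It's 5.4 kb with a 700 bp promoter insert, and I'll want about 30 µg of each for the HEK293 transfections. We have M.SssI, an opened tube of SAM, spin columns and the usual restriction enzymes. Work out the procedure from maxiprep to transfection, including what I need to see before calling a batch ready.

Start with 50 µg per arm from one maxiprep to allow for losses, and buy fresh SAM, since degraded SAM is the usual cause of failure.

1. Prepare endotoxin-free plasmid, verify it by digestion and pilot the procedure on 2 µg.
2. Mix 50 µg DNA, 200 units M.SssI and 160 µM SAM in 500 µl of the supplied buffer. Treat the mock identically, omitting enzyme.
3. Incubate for four hours at 37°C, replenishing SAM halfway, then inactivate at 65°C for 20 minutes.
4. Extract with phenol/chloroform and ethanol precipitate, or split across spin columns, which often hold only 5 to 10 µg each.
5. Digest 200 ng of each for an hour with HpaII and separately with MspI, and run beside uncut DNA.
6. Call the batch ready when methylated DNA resists HpaII, the mock cuts completely and MspI cuts both. You also want 30 µg each, A260/280 near 1.8 and similar supercoiled fractions. If protection is partial, purify and remethylate.
7. Transfect triplicate wells at about 70% confluence, using 100 to 250 ng reporter and 10 ng unmethylated Renilla plasmid per well of a 24-well plate. Read at 24 to 48 hours.

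M.SssI also methylates the backbone and luciferase gene. To attribute silencing specifically to the promoter, use a CpG-free reporter or ligate methylated insert into unmethylated backbone.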